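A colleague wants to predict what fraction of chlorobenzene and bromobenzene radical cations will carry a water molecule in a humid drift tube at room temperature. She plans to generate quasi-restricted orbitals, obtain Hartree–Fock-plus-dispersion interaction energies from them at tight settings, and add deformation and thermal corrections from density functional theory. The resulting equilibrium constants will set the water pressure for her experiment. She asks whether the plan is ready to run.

One step needs changing. Her equilibrium constants depend exponentially on the energies, and at room temperature 0.7 kcal/mol is about a factor of three. That is roughly the extra average error in these HFLD energies when the Hartree–Fock term comes from quasi-restricted orbitals (QROs) instead of an unrestricted (UHF) calculation.

She should retain QROs for dispersion, the only part that requires a restricted determinant, and add that dispersion to the counterpoise-corrected UHF interaction energy. Her other corrections then follow, giving K = exp(−ΔG°/RT).

Before converting anything, she should look at ⟨S²⟩ for both cations and their hydrates. Being more than 0.2 off is an informal warning to obtain ROHF and QRO totals as well, since the little evidence available says that severe contamination can make UHF least accurate. In any event, she should check all three references against converged DLPNO-CCSD(T) for one hydrate.

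She should set the pressure from UHF-based constants if that check passes, from a restricted reference if it is clearly better, and from full DLPNO-CCSD(T) if none suffices.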